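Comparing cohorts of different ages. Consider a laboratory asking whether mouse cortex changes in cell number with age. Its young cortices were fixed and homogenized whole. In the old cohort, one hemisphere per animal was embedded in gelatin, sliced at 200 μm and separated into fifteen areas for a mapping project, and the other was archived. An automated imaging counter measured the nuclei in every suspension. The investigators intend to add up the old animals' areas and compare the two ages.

A direct comparison could report cell death with age where none occurred. Cortex that has been sliced and finely divided can give totals some 25-30% below those of whole tissue, probably through many small handling losses. Neither careful collection nor an accurate counter rules this out, and here only the old cohort bears the loss.

The archived hemispheres resolve the difficulty. Dissect each cortex whole, using the same borders and white matter rule throughout, and count it on the same instrument. Compare these totals directly with the young totals, leaving both unscaled.

For the regional map, obtain each old animal's factor as F = whole cortex count / sum of areas. Multiply its areas by F, then average across animals, publishing raw values and factors alongside. Confirm that the factors are similar and that the whole counts fit independent counts of equivalently defined cortex.

This adjustment presumes that the two sides are alike and that all areas and cell types lose the same fraction. Regional percentages stay unchanged, and any selective loss remains.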